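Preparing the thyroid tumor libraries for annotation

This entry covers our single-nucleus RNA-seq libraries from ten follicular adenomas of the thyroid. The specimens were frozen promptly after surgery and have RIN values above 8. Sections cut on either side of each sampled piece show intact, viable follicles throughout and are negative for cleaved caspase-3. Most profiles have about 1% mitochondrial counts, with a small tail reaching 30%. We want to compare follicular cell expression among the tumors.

Most people would start by removing nuclei above 5% mitochondrial counts, and that is correct here. The rule misleads in necrotic tumors, where death inside the patient can push much of the malignant population over the limit and a ceiling near 50% is safer. Our flanking sections show viable tissue, so use the standard procedure.

1. Correct ambient RNA and remove doublets, because both blend transcripts from different cells.
2. Require about 500 UMIs and 300 genes, adjusting to each library's distribution, because sparse profiles cannot be annotated reliably.
3. Calculate 100 × mitochondrial UMIs / total UMIs and exclude nuclei above 5%. Nuclei contain no mitochondria, so the tail in these specimens most likely represents cytoplasm or debris carried through isolation.
4. Record the loss from each library, because an unusually large one can reveal a preparation that needs repeating.
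5. Normalize with SCTransform to account for sequencing depth, then cluster and annotate.
6. View the clusters before any batch integration, because it could erase the differences between tumors that we want to measure.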